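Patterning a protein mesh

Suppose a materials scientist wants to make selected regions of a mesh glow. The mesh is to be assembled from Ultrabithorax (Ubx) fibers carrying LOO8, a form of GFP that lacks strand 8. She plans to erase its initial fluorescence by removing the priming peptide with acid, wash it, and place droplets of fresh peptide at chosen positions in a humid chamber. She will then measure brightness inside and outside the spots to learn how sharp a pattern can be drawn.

A quick attempt would yield no pattern and wrongly implicate the droplets. Such fibers recover no significant fluorescence once stripped and washed in 0.3–0.5 M NaCl, possibly because Ubx obstructs the vacant sensor. Recovery occurs with 1.0–1.25 M, but at 1.5 M the background masks it. She should therefore include 1.0–1.25 M NaCl in a 10-minute strip at pH 2.0 and three 10-minute phosphate washes at pH 8.0. She should then apply 120 µM peptide in phosphate with 0.5 M NaCl overnight at 25°C, and measure edges only where spots outshine peptide-free control droplets.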